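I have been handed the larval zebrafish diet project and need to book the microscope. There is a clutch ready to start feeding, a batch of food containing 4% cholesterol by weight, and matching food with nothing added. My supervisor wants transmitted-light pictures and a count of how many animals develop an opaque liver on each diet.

The booking depends on the last meal, because I need two full days without food before scoring. My instinct says that fasting would drain the liver, but in these larvae opacity becomes stronger and more uniform. If I wait only a day, I could still overlook about a quarter of the responders.

I will feed twice daily from day 6, finish with breakfast on day 13, and move both groups into food-free water at 10:00. That puts my booking at 10:00 on day 15. The tanks need a sign so that nobody feeds them in between.

I will image anesthetized larvae with the lamp and camera settings locked, recording a visual call and mean liver gray divided by mean adjacent muscle gray. Darker livers give smaller values.

Could hunger alone fool me? It could, so the fasted controls must remain clear. I also want Oil Red O on a subset. Since support for the exact interval is modest, I will track some larvae in individual wells at 0, 24 and 48 hours. My report will say fasting-associated steatosis and state the interval.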